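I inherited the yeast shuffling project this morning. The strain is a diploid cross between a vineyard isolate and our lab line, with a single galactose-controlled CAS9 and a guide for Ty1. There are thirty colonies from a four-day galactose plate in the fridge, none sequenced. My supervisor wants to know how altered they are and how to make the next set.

The natural first move is to scale the yield by hours induced. But I only see survivors, and most will have lost CAS9. I shouldn't write them off as untouched either, since the breaks probably drove that loss and left other changes behind. I'll pencil in three alterations apiece, aneuploidy aside, about what a brief induction gives. All thirty stay, whatever their CAS9 genotype. The next set gets three hours of galactose and then glucose, because longer mainly kills cells. Support for that yield is slim, so I'll sequence a handful from both sets.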